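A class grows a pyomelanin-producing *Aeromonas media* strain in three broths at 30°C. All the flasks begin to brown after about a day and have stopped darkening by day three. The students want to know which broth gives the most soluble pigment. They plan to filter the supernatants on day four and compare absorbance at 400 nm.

**1. When would such a late harvest mislead?**

It would mislead if they were measuring homogentisate, the precursor, which can nearly vanish during darkening and should be sampled at first colour.

**2. Does that concern apply here?**

No. They are measuring the pigment itself, which accumulates and remains after the precursor has gone.

**3. How should they proceed?**

They should harvest on day four as planned, blank each filtrate against its own sterile broth, dilute if necessary, and compare dilution-corrected absorbances across replicate flasks.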